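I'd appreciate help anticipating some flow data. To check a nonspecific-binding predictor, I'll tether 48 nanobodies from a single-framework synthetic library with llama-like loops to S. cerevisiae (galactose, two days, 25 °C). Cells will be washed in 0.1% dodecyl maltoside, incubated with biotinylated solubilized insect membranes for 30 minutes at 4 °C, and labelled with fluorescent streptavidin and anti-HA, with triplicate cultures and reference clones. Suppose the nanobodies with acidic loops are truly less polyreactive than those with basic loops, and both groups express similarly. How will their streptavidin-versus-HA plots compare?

The basic-loop clones should show higher streptavidin signal at any given HA level. Their HA-positive cells will form a rising diagonal, because more displayed nanobody captures more membrane reagent. The acidic-loop clones will cover a similar HA range but lie flatter, close to background. Both groups should have an HA-negative, streptavidin-low population of nondisplaying cells, and individual clones may overlap between groups.

Since expression is similar, the vertical separation reflects binding per displayed nanobody. The direction also makes chemical sense, as positive loops attract the anionic lipids and proteins in the preparation.

Unfolded nanobodies could add signal through exposed hydrophobic residues, but to erase or reverse this pattern, misfolding would have to be common and concentrated in the acidic group. The clones share a framework, yeast secretory quality control removes much misfolded protein, and their similar display gives no hint of such an imbalance. An odd clone would only add scatter. Compare median streptavidin within a matched HA gate, and expect the basic group to come out higher.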